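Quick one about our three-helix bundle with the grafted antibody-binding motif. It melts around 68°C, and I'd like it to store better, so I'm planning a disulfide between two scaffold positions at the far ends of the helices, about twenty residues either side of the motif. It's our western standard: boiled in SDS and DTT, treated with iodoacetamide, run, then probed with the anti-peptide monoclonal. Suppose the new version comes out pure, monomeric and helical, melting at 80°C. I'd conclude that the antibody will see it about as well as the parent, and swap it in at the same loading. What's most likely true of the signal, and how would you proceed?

What reaches the antibody? It is a chain that has been boiled, reduced and alkylated. So does the extra stability survive? It should not. DTT opens the disulfide, and iodoacetamide keeps it from closing again. The 80°C melting point describes the oxidised protein, and boiling in SDS with reductant should comfortably unfold it.

Could the bundle refold on the membrane and hide the motif? Small bundles can refold readily once SDS is removed. But the parent has the same opportunity. With its cysteines capped, the new version has no crosslink to favour folding, so I see little reason for it to hide the motif more.

Could the substitutions or their caps alter the epitope? They sit about twenty residues away on either side. An anti-peptide monoclonal normally recognises a short continuous stretch, and that stretch is unchanged. Any stray alkylation within the motif should affect both versions alike.

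Might some protein end up outside the main band? Disulfide-linked dimers are the obvious route, but the preparation is monomeric, and any that form in storage should be reduced before loading. Could more pass through the membrane or wash off it? Small proteins do get lost that way. However, two capped cysteines barely change size or charge, so I expect similar transfer and retention.

The signal will most likely be about the same as the parent's, and I am fairly confident of that. Go ahead and swap it in at the same loading, with your usual sample preparation.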